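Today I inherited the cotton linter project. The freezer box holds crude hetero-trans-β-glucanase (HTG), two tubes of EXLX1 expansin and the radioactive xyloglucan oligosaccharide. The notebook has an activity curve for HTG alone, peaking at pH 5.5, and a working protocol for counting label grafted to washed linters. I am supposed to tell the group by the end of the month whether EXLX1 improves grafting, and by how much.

A quick answer from the existing protocol could be a false "no". That curve tells me where HTG works best alone, but expansin's contribution can shrink to nothing at that very peak. Perhaps HTG loosens cellulose well enough by itself there, though that idea is untested.

So I need a grid: pH 4.5, 5.5, 6.0 and 6.8, crossed with EXLX1 or matched buffer, with three replicates apiece and inactivated-HTG blanks. I'll put an electrode in scaled-up mock mixes, because these stocks could pull the pH off target. A pilot out to 24 hours will show which dose and duration stay linear everywhere.

For "how much", I'll show the rate ratio beside the rate difference at each pH, so that a low denominator can't fool us. I expect the largest boost around 4.5, but the evidence is too sparse for me to skip the other values. Wherever it responds, I'll follow up with an expansin dose series, expansin alone, excess albumin and a soluble donor. My answer will cover only these preparations in vitro.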